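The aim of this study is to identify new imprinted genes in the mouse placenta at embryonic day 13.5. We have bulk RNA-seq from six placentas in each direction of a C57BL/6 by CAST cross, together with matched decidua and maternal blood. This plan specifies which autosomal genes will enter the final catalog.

**Screening.** Bias will be the CAST share when maternally inherited minus its share when paternally inherited. We will subtract c × r, where r is decidual over placental expression and c is the slope of bias against r among biallelic genes. Candidates need a significant, replicated absolute bias of at least 0.4. We will exclude genes with r above 3 and blood-enriched novel genes. Novel maternal candidates must also reach 0.7 under our highest c.

**Interpretation.** Passing will not establish maternal imprinting. The maternal cells touching invasive trophoblast travel with the placenta but make up little of the decidua, so their genes can survive every filter while the genome averages 50:50. An overwhelmingly maternal list, rarely near parent-specific methylation, will heighten that concern.

**Confirmation.** We will locate transcripts by in situ hybridization. Signal in bordering maternal cells makes the bulk ratio uninterpretable, even if trophoblast also stains. A novel maternal gene will enter the catalog only after showing bias in cultured or genotype-verified trophoblast. Otherwise, we will report its allelic usage as unresolved.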